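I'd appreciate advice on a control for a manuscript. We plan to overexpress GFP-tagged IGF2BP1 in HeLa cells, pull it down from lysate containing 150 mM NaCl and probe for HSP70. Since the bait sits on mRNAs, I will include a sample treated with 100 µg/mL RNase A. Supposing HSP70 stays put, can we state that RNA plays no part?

That sample alone wouldn't convince me. With overexpressed CERKL as bait, HSP70 survives exactly that treatment, and survives high salt too, yet its binding falls when the digest is done in high salt. My own hunch is that the particle is too compact for the enzyme until salt relaxes it. I can't tell you in advance whether IGF2BP1 acts the same way, so I would use six tubes.

Make a single lysate and set two portions each to 150, 450 and 600 mM NaCl. The salt must be there during digestion, so adjust it first. Add your usual 100 µg/mL RNase A to one portion at each level and the same volume of buffer to the other. Incubate them side by side, do the pull-downs and normalize HSP70 to recovered bait.

If the undigested high-salt samples lose HSP70, repeat at around 300 mM. If only the digested ones lose it, write that binding depends on RNA at high salt. Leave the claim of independence out of the manuscript until you have all six lanes.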